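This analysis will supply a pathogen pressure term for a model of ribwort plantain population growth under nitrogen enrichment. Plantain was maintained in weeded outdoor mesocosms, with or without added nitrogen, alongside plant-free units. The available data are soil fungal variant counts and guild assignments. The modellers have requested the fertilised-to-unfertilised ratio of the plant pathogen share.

The ratio will be released only after a host check, because one parasite of an unrecorded plant, such as moss, could determine it. Neither weeding nor absence from plant-free units excludes this.

We will rank variants by their between-treatment difference in mean share, consult host records for the largest contributors, and calculate the ratio with and without them. Plausible plantain pathogens will remain in the delivered value, while specialists on other hosts will be excluded. If the nitrogen effect depends on those specialists, we will advise that these data do not support a nitrogen-dependent term.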